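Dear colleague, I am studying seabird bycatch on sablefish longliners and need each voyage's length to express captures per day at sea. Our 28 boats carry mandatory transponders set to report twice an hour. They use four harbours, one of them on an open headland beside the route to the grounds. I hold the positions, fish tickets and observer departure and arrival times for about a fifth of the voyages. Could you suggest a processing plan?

A quick cut at harbour outlines could give you too few voyages, some far too long, and distorted capture rates. Mandatory transponders still fall silent, and it is plausible for one voyage in eight to lack a harbour position at one end. Flagging the gaps leaves those voyages unresolved, while cutting halfway through them counts mooring time as sea time.

Begin by tabulating where gaps occur and deleting positions that imply impossible speeds. If gaps near harbours are negligible, outlines are enough. Otherwise, draw a zone for each harbour and mark crossings provisionally. Use a radius of 10 nautical miles where boats approach only to land, and a much tighter one at the headland.

Spend most of your effort on unseen calls. Add the distances to harbour before and after each gap, divide by transit speed, and subtract that from the gap. For example, 12 miles in and 12 out at 8 knots take three hours, leaving seven hours of a ten-hour silence. Split if the boat was heading in, came back heading out and had time to stop. At the headland, check speed too, since it may simply have been passing. Tune each harbour's thresholds against observed voyages.

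Corroborate the calls with tickets matched on vessel, dates and fishing area. When the listed harbour is impossible to reach in time, substitute the one nearest the last position.

Next, carry both ends to the dock. In small zones, add distance divided by speed. In large zones, add the average dock-to-boundary time from unbroken tracks, separately for each harbour and direction. Discard fragments of about four positions or fewer.

Check against the observers, tolerating two reporting intervals, and plot mismatches because either source can be wrong. Review unusually long voyages, especially those with silences over four hours. Do not trust durations below about 200 minutes.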